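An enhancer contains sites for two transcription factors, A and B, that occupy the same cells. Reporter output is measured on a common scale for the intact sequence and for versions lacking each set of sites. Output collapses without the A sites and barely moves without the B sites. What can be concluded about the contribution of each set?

Let a and b equal 1 for intact sites and 0 for mutated sites. If A activates and B is inert, output is E = a. If B represses unless A blocks it, E = 1 − b(1 − a).

Both idealized models give 1 for wild type, 0 for the A mutant and 1 for the B mutant, so these measurements cannot separate them. They differ only at a = b = 0, predicting 0 and 1 respectively.

Therefore, measure the double mutant before assigning either role. If double minus A mutant is clearly positive, infer that the A sites counter repression.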